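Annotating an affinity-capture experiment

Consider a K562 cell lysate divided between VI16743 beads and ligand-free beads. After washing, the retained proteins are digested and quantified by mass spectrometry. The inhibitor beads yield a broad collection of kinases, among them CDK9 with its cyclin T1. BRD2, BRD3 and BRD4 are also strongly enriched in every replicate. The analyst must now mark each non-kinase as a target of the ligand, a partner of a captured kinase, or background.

The telling detail is that BRD2 and BRD3 accompany BRD4. Both lack the C-terminal motif with which BRD4 recruits CDK9-cyclin T, but all three carry bromodomains, whose acetyl-lysine pockets can accommodate kinase inhibitors. VI16743 is one of several chemically diverse ligands that enrich them together.

Assigning them to CDK9 therefore risks undercounting targets. Broad-spectrum beads collect CDK9 regardless, and the absence of a recognizable acetyl-lysine mimic does not rule out pocket binding. Record each as a putative direct binder, probably through its bromodomains, with indirect capture not excluded.

For VI16743 this assignment rests on enrichment alone, so it needs testing. Titrate free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor into separate aliquots. The first measures specificity only. Loss with the BET inhibitor, combined with retention as CDK9 departs, supports direct binding, whereas a curve that follows CDK9 under kinase-selective competition supports partnership. Finally, confirm the site with pocket mutants, using BRD4 Y97A for the first bromodomain and Y390A for the second.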